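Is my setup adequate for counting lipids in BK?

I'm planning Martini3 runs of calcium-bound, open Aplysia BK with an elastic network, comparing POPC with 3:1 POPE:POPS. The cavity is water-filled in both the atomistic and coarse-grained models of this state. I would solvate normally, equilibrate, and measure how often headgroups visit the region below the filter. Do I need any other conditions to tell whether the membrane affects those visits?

Water in the cavity strongly affects how much lipid gets in, so the coarse-grained pore should match the atomistic one in hydration. That becomes a problem with calcium-free Aplysia BK, which usually dewets atomistically but stays wet in Martini3 with intersubunit elastic bonds. There you would add water-excluded runs, because the membrane difference in the wet pore practically disappears when water is kept out.

Your channel is calcium-bound and hydrated at both resolutions. Normal solvation already represents the state you care about, and drying the cavity would take you away from it.

Keep the network and run settings the same for both bilayers. Sample tens of microseconds for each, with independent replicas for error bars. Count water, headgroups, tails and distinct lipids in a cylinder that fits the cavity, such as one of radius 1 nm extending 2 nm from the innermost filter residue toward the cytoplasm. You would need pure POPE before attributing a difference to charge, but for the question you ask, go ahead with your two normally solvated systems.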